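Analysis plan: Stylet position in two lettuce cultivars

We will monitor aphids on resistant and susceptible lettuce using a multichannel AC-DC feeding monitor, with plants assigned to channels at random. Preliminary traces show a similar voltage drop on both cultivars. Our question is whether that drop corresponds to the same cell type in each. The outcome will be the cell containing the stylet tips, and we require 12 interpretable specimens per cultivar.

Collection principle. All liquid nitrogen will be delivered to the upper leaf face while the aphid hangs below. Direct pouring tends to dislodge the insect and withdraw its stylets, which would erase our outcome.

Sample size. We anticipate stylet retention in only a third to a half of attempts. We will therefore schedule at least 24 to 36 freezes per cultivar, with a reserve for dissection damage.

Pilot. Support for this orientation is practical experience with small aphids on thin melon leaves, without a measured effect size. Because thicker blades may freeze too slowly, we will first compare retention and tissue preservation for both pouring directions in each cultivar, then update the schedule.

Recording and freezing. Each attached leaf will be strapped to a rotatable mount with an access hole and a contact anchoring the gold tether. Once the aphid grips the upturned underside, we will gently invert the mount, leave it unobstructed from above, and confirm that any ongoing waveform survives. Nitrogen will be held under vacuum for several minutes until frozen and poured within about 15 seconds of venting, during the target signal and with acquisition running. If suitable vacuum equipment is unavailable, we will test ordinary nitrogen.

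Processing. Leaves will immediately be covered in powdered dry ice and severed into 95% ethanol at −78.5 °C. After at least two days, they will spend at least one day at −20 °C before warming gradually in a foam box. Every underside will be searched in ethanol by transmitted-light stereomicroscopy, since bodies usually detach from embedded stylets. We will dissect from the upper face to the phloem, remove the xylem in doing so, and only afterwards excise about 50 mm² around the stylets for staining and confocal imaging.

Scoring. A cell assignment will require a signal lasting until freezing and visible tips. Ambiguous cells will be classed as uncertain. For each cultivar, we will report attempts, losses, uncertain specimens and counts by cell type.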